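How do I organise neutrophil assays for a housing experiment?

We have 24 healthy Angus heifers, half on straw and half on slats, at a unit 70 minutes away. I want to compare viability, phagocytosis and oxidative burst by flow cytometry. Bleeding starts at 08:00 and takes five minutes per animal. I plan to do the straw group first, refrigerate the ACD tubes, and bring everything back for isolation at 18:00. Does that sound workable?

Best answer: Each cytometer reading reflects both the cell's condition in the heifer and its ageing in the tube. Neutrophils enter apoptosis within hours, even refrigerated, and ACD preserves them no better than EDTA. Expect roughly 90% viability through three hours, about 80% at six, and a third or more apoptotic by twelve. Your evening run would largely describe stored cells.

1. Start isolation within three hours of the first bleed. This matters most. Subtract 70 minutes of travel, 20 for packing and handover, and a 30-minute margin from 180 minutes. That leaves 60 minutes, enough for twelve heifers.
2. Run two batches on separate mornings, each with six heifers per housing type. Book a courier so that isolation begins by 11:00. You could instead isolate on site, or bleed just before leaving if the interval from feeding stays constant.
3. Alternate the groups through the chute and record every tube's delay. Measured phagocytosis can shift even within three hours, and burst tends to be lower from about six.
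4. Identify neutrophils with a granulocyte marker and stain with annexin V and propidium iodide. Exclude only debris by scatter, because tight gates hide dying cells. Divide double-negative neutrophils by all neutrophils to get viability. Dye exclusion alone scores early apoptotic cells as alive.
5. Fix and report glucose in the medium. Consider running both none and 7.2 mM, since glucose raises burst and might mask an impairment.
6. Beforehand, process paired tubes immediately and at your longest planned delay. Count the preparations that reach your threshold, such as 80%, because a good mean can conceal failures. Later, plot every outcome against delay.

Three hours is a working limit based on thin evidence from healthy heifers. Longer storage, other temperatures, whole-blood assays and sick or lactating animals need their own validation.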